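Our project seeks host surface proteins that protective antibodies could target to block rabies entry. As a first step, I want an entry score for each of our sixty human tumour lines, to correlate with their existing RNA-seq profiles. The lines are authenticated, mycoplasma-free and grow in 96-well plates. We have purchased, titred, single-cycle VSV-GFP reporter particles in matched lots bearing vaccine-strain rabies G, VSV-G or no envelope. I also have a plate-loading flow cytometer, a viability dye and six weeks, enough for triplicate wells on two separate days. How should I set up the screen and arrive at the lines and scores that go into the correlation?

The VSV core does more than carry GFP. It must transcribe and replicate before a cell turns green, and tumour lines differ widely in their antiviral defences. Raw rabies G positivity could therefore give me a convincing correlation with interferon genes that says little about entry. VSV-G looks like the natural correction, but can that control fail for reasons of its own? It needs receptors too, and I have no assurance that all sixty lines admit it equally. A tenfold deficit in its entry would inflate a ratio tenfold, while filtering on it could discard lines that readily admit rabies G. A signal from either envelope shows that the core works.

I will therefore test all three particles on every line, in triplicate on both days, diluting and repeating saturated conditions. Lines reproducibly above their dose-matched bald background with either envelope stay in, and double negatives are reported as unresolved. For rabies G, I will convert the positive fraction p to −ln(1−p), subtract background and divide by stock volume. The score is the log of this value relative to one susceptible reference line, with undetected entry tied at the bottom of a rank correlation. To address antiviral defences, I will correlate VSV-G separately and flag genes that track both envelopes as possibly acting after entry.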